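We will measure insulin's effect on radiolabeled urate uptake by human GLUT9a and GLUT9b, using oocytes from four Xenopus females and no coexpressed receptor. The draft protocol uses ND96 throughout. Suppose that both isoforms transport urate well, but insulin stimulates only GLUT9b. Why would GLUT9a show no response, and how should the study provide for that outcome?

That outcome is expected in ND96, which contains 2 mM K⁺. GLUT9a has no detectable insulin response there, but insulin increases its uptake roughly threefold in K⁺-free medium, where it replaces GLUT9b as the isoform with the greater fold change.

The reason has not been established. Removing K⁺ might strengthen receptor signaling, or it might lower basal transport and leave more room for an increase. Under either explanation, the ND96 result stands as a description of that buffer.

The protocol and analysis will be amended as follows.

1. Oocytes injected with either cRNA or with water will remain in ND96 during expression, to preserve their ion gradients.
2. The primary test will use an isotonic medium of 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES, at pH 7.4 and about 25°C. Part of each batch will stay in ND96 as a near-physiological reference.
3. Every group will be divided between 1 μM insulin and vehicle. Treatment and uptake will take place in the same assigned buffer, with uptake timed within its linear range.
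4. Net uptake will be calculated by subtracting the water-injected mean for the same female, buffer and treatment.
5. For each female, isoform and buffer, the increment will be net insulin uptake minus net vehicle uptake. The fold change will be the first divided by the second.
6. Both measures will be tabulated with basal uptake. This is necessary because baselines that are similar in ND96 differ nearly threefold without K⁺, with GLUT9b the higher.

The comparison between buffers will show how far the response depends on the medium, and will not be used to assign a mechanism. Every ranking will name its buffer, and we will judge each isoform's capacity to respond from the K⁺-free arm.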